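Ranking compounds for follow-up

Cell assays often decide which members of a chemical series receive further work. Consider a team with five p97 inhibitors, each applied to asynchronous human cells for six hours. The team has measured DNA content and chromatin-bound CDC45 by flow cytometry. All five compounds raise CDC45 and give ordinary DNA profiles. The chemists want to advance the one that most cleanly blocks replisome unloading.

Ranking by CDC45 once the profiles match can reward arrest. Inhibiting p97 appears to stall all phases together, preserving the profile, and stalled forks retain CDC45 too. Instead, label with 10 µM EdU for 20–30 minutes before dosing, wash, and sample at zero, three and six hours and when controls finish replicating. For undivided labelled cells, track (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Vehicle values should climb from about 0.5 towards 1. If a compound slows that climb, its CDC45 signal cannot be credited to failed unloading alone.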